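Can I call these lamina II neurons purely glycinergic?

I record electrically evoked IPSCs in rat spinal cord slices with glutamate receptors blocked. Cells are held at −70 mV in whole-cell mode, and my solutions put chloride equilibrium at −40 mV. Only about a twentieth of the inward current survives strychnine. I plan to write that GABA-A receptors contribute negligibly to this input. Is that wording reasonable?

You could be mistaking a small driving force for a small conductance. Despite dialysis, reversals can lie as much as 30 mV negative to the chloride prediction, with GABA 10–15 mV below glycine, making GABA nearly invisible at −70 mV. This isn't found everywhere, so test your neurons.

For each one, collect current-voltage curves with and without strychnine, then confirm that gabazine abolishes the remainder. Subtract at matched voltages, corrected for junction potential and series resistance, to isolate glycine. Locate both reversals, and base your wording on the components' slope conductances at a shared voltage.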